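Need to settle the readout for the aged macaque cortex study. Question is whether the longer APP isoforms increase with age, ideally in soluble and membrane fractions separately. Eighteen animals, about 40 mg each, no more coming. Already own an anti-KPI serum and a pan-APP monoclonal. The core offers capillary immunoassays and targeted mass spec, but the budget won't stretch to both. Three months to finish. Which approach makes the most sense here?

I'd choose targeted mass spec. It can distinguish isoforms by sequence, whereas glycosylation blurs their size differences on capillaries and your serum may also recognise APLP2.

Ask for peptides covering KPI (751 plus 770), the 770-specific insert, the 695 splice junction and two shared regions. Check them against the macaque sequence and order heavy standards now, since synthesis can take six weeks.

Homogenise about 20 mg in ten volumes of detergent-free buffer with inhibitors, spin at 100,000 g for an hour, then wash and solubilise the pellet. Keep the remaining tissue frozen. Randomise processing and analyse KPI relative to total APP in each fraction.

Pilot on spare macaque cortex first, enriching with your monoclonal if it binds the ectodomain and signal is weak. Capillaries are better only if the core can't deliver in time and your serum proves specific. Anti-KPI can detect an unidentified extra band near 100 kDa in human cortex, so check for it in macaque and make sure it resolves from the APP-KPI peak above.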